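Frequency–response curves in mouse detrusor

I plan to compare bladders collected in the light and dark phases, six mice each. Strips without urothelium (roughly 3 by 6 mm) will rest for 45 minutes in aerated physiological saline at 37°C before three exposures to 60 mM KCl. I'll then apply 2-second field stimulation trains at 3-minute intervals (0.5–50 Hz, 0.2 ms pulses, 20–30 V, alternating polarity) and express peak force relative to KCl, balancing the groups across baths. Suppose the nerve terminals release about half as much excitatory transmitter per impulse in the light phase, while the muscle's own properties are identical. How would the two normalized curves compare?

The light-phase curve would lie below and to the right of the dark-phase curve. The proportional deficit should be clearest at low and middle frequencies, narrowing towards 50 Hz if transmission approaches saturation.

KCl depolarizes the muscle directly, so identical muscle gives the same reference force in both groups. Your 0.2 ms pulses are too brief to excite much muscle directly and act mainly through nerves releasing ATP and acetylcholine. Halving release therefore lowers the numerator while leaving the denominator alone, and the difference survives normalization.

With train length fixed at 2 seconds, light-phase strips need about twice the frequency to receive the same amount of transmitter. As a rough guide, their response at 10 Hz might resemble the dark-phase response at 5 Hz, although facilitation and transmitter breakdown will alter the exact shift. Force won't simply halve throughout, because its relationship to transmitter is nonlinear. The curves will meet at the top only if the reduced release is still enough to drive a maximal response.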